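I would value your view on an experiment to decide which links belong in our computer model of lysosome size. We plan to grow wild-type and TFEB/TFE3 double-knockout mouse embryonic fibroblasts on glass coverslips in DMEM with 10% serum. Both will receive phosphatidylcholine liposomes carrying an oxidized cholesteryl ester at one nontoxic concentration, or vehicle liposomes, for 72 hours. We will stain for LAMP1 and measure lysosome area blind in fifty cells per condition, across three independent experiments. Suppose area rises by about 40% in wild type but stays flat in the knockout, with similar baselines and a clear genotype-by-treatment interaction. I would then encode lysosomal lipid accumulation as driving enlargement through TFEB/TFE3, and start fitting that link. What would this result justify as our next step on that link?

The result would show that the knockout line fails to enlarge its lysosomes at the same external dose. The proposed link claims more: that it fails to respond to the same lipid load inside lysosomes.

Several alternatives are unlikely. Similar baselines argue against knockout lysosomes already being at a size ceiling, vehicle liposomes account for the carrier, and blinding addresses scoring bias. LAMP1 is itself a TFEB/TFE3 target, so brighter staining could inflate apparent area, although the existing images can show whether individual rings actually widen.

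Lipid delivery is harder to dismiss. TFEB and TFE3 regulate endocytosis, trafficking and lysosomal lipid processing, so the knockout might accumulate less of the ester, though labs disagree on whether these cells take up less. If stored lipid swells lysosomes directly, wild type would enlarge and the knockout would stay flat, giving exactly this interaction. The factors would then lie upstream of accumulation, whereas the model would put them downstream. Normal baselines cannot exclude this, because a delivery defect may appear only under loading. Even rescue by re-expressing TFEB would leave it open, since that could restore delivery and enlargement together.

The result would therefore justify a provisional dependence on TFEB/TFE3, but not yet fitting that link. The next step is to repeat the exposure and measure the ester and its products in lysosomal fractions from both genotypes, early and at 72 hours, expressed per cell and corrected for recovery. If loading differs, doses should be adjusted to compare area at matched loads. Nuclear entry of TFEB/TFE3 should also be checked in wild type, since the link implies that lipid activates them.

Some loading difference seems quite plausible, though whether it would explain the whole effect is open. Fitting becomes reasonable if the factors activate and equally loaded knockout lysosomes still stay small.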